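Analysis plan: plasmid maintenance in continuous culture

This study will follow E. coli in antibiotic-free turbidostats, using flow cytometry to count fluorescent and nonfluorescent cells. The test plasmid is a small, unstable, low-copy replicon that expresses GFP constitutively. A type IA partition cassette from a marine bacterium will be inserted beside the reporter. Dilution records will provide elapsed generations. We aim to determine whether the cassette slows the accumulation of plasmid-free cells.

The primary comparison will use cassette-bearing and empty plasmids that both carry lacIq on the backbone. A symmetric, high-affinity lac operator will border each side of the insertion site, with GFP, the marker and all replication functions outside. GFP will use a promoter that LacI does not regulate, and the feed will contain no lactose or IPTG.

An unprotected insert would be ambiguous. ParB spreading from parS could impair replication or silence GFP, and either effect would register as plasmid loss. Operator-bound LacI is intended to confine it. Because operators without extra repressor can leave a functional cassette looking inactive, a parallel pair lacking lacIq will serve only to diagnose interference.

We will calculate retention as GFP-positive cells divided by all gated cells at 0, 20 and 40 generations, using three independent vessels per construct. Nonselective plating followed by replica plating will validate the gate, and qPCR will assess copy number. The empty vectors must show rapid loss.

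Improvement confined to the lacIq pair will be reported as consistent with blocked spreading, since evidence for that mechanism remains sparse and indirect.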